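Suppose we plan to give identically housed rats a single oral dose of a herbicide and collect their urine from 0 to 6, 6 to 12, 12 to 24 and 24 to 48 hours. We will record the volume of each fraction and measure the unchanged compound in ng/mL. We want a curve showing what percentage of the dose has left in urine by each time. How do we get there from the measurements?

The concentration in a collection tube is the mass excreted during that interval divided by the volume of urine that carried it. Masses from successive intervals add together, whereas concentrations do not.

There is a similar task in which bringing in volume achieves little. When 24-hour urine from uniformly housed rats serves as a marker of mixed pesticide dose, converting to amount only slightly improves the fit for most polar metabolites and reportedly worsens it for parent compounds. Concentration is the starting point for that task. Here, however, we want the percentage of the dose recovered. That is a mass balance, so it requires amount.

First, call the mass excreted in interval i Aᵢ and the urine volume Vᵢ. The assay of the well-mixed fraction gives Cᵢ = Aᵢ/Vᵢ.

Second, rearrange this to Aᵢ = Cᵢ × Vᵢ. With concentration in ng/mL and volume in mL, the result is in ng. Each fraction needs its own volume, because a long collection can hold more compound than a short one even at a lower concentration.

Third, note that each collected molecule ends up in exactly one tube. The mass recovered by the end of interval k is therefore Mₖ = C₁V₁ + C₂V₂ + … + CₖVₖ.

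Fourth, put the administered dose D in the same units. Multiply the dose in mg/kg by that rat's weight in kg, and then by 1,000,000 to obtain ng.

Finally, divide. The cumulative percentage recovered is 100 × Mₖ/D.

No step depends on whether amount correlates with dose better than concentration does, so there is nothing to gain by comparing their fits. We will convert all four fractions for every rat and plot the running percentage at 6, 12, 24 and 48 hours.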